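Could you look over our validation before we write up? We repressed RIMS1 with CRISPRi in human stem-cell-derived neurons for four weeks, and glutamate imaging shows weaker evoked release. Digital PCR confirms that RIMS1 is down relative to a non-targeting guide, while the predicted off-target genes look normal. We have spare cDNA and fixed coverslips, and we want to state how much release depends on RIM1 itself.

First measure RIM1's functional partners. Prolonged knockdown of one active-zone gene can deplete another almost as much as targeting it directly, which your checks would miss. The evidence comes from fly RNAi, so test it in your cells.

Assay UNC13A, RIMBP2, CACNA1A and CACNA1B across independent differentiations. Normalize to stable references and calculate knockdown-to-control ratios. Call a partner preserved only if its confidence interval excludes a meaningful drop, and check decreases by synaptic staining. If one falls, report a combined perturbation, and restore that partner before assigning RIM1 its share.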